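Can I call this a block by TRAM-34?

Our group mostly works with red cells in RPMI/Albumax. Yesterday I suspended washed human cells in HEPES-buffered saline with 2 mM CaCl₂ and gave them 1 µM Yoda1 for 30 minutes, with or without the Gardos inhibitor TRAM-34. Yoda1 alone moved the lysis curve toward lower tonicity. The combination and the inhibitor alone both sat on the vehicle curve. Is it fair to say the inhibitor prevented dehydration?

Best answer: Yes, for that exposure. Overlapping curves at half an hour would be uninformative if you had dosed in your group's usual RPMI/Albumax. There, 1 µM Yoda1 needs around 6 hours to produce detectable water loss, so even a useless inhibitor would leave an early curve sitting on vehicle. Your incubation was in saline with 2 mM calcium, where 30 minutes is enough, and your Yoda1-only tube confirms that there was a response to block.

Analyse it in the ordinary way. Fit four-parameter sigmoids and extract the tonicity giving half-maximal lysis, C50, for all four conditions. Calculate C50(Yoda1) − C50(vehicle), then C50(Yoda1 plus inhibitor) − C50(inhibitor alone). A negative first value with a second near zero supports a block of dehydration.

Repeat with about four donors, comparing those two differences within each donor, and state the buffer and exposure time in your legend. You have no reason to add later samples to answer this question.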